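The head of a Russian sturgeon sperm is a slender rod about 8 µm long. Diff-Quik, a stain borrowed from work on mammals and trout, makes it swell despite fixation. The cause is unknown, and treating every slide identically leaves the error in place.

Fixed cell nuclei err the other way. Transferred suddenly to acid for high-resolution DNA imaging, they shrink, also without a known explanation, and internal distances read short. In each case, a step after fixation changes dimensions that were thought secure.

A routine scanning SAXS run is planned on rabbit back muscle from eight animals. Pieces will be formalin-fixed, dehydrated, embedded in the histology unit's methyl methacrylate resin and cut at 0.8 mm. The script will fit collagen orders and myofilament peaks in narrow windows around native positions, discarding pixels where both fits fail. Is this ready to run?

The script assumes that nothing changes once tissue is fixed, although later chemistry can distort every sample alike. Embedding occupies the same position as the stain and the acid. If it alters the peaks, sound tissue will be discarded as empty.

In bovine muscle, the related resin Technovit 9100 can extinguish collagen peaks while retaining both muscle peaks at about 1.4 times native q. The stronger structure is thus the one that loses its signal, which rescaling cannot repair. The mechanism is unknown and the evidence scant, so another species and resin require a pilot before the run.

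1. Scan unprocessed, pre-embedding and embedded pieces of one muscle at 0.8 mm.
2. Search summed equatorial profiles from the native positions to beyond 1.4 times those values.
3. Confirm a pair with positions in a ratio near √3, and centre generous windows on it.
4. Keep the collagen fit only if summed meridional profiles show its peaks. Otherwise, measure collagen after formalin alone.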